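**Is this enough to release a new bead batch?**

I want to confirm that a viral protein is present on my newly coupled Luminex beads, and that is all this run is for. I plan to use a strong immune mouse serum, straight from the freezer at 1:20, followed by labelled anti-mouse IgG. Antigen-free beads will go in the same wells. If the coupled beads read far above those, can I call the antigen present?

**Best answer:** Your signal comes from a secondary detecting mouse antibody bound to antigen. With unheated serum at 1:20, complement cuts it roughly two- to tenfold, which can hide weak IgM. People chasing weak responses or timing should heat at 56°C for 30 minutes, read against heated negatives, and check against their usual preparation, as results differ between labs. You, however, are using a strong serum only to show that antigen is there. A clear signal above antigen-free beads shows that, even when suppressed. Run it unheated as planned.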